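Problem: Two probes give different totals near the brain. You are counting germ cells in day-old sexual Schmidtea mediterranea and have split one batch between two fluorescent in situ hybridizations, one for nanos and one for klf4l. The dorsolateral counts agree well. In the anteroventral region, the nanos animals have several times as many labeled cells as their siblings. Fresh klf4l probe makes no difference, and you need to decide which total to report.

Likely cause: Neither probe gives the female total. Only around 40% of anteroventral nanos-positive cells express piwi-1. The rest are probably somatic, so the nanos figure runs about 2.5-fold high. Meanwhile, klf4l is absent from nearly half of the female germ cells, so that figure runs low. The male counts agree because almost all dorsolateral nanos-positive cells express all three genes.

Remedy: Hybridize nanos and piwi-1 in the same animals, using separate channels and DAPI. Ignore the eyes, inspect each channel slice by slice, and report the nuclei enclosed by both signals, per animal and region. Keep cells with nanos alone in another column. Scoring cells positive for either of your original probes will not help, since klf4l-positive cells already express nanos.

Confirmation: Look for piwi-1 in nearly all dorsolateral nanos-positive cells and in neoblasts as deep as the cells you are scoring. If it is faint, repeat the stain before excluding anything. The proportions above are not widely confirmed, so compare them with those in your own animals.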